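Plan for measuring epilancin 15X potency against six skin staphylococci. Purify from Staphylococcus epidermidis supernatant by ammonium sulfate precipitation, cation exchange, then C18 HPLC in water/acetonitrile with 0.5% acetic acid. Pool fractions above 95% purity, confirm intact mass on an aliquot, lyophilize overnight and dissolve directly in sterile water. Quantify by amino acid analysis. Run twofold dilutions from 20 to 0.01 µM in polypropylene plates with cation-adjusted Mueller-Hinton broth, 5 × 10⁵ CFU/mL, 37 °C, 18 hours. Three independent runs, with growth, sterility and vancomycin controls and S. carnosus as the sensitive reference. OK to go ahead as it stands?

The result will be the lowest nominal concentration that keeps a well clear, so I need that concentration to represent intact, available peptide. Weighing a lysine-rich powder would count water and counterions as product, but amino acid analysis avoids that. The dehydrated and bridged residues won't appear as their parent amino acids, yet plenty of ordinary residues remain for quantification. A few percent of impurity is small beside a twofold dilution step.

Could the molecule change after I have checked its mass? The only intervening steps are drying and redissolving. Dilute acetic acid is volatile and a very poor acylating agent in the cold, so I don't expect it to modify the lysines. Lanthionine rings and dehydro residues generally tolerate mild acidity, and nothing here supplies the alkali or oxidant that would threaten them. Residual acetate should amount to a fraction of a millimolar in the top well, too little to acidify the broth or inhibit staphylococci.

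Loss to surfaces could matter disproportionately at the dilute end, where a fixed amount of adsorption takes a larger share. I have already chosen polypropylene, which limits that for cationic peptides. Calcium and magnesium in the broth may compete for the bacterial envelope, but they are standardized across strains and belong to the conditions under which I am defining potency.

Finally, the series has to bracket the endpoints. At roughly 3.2 kDa, 20 µM is about 63 µg/mL, and twelve concentrations take me down to about 0.03 µg/mL. That is a generous window for a lantibiotic against staphylococci. An isolate with its own immunity system might grow throughout, but that would be a reportable result, with S. carnosus showing that the preparation was active and vancomycin checking the assay itself.

None of these looks capable of shifting the answer beyond the ordinary one-dilution scatter that my three runs will capture. I am comfortable with the design and will run it as written.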